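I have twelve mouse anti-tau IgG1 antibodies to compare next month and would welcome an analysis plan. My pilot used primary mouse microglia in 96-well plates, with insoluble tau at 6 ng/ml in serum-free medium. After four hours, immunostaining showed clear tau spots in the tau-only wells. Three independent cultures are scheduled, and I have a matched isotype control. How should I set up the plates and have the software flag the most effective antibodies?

Have the software flag reductions in tau. Under your conditions, a good antibody may leave only half the control staining, because Fcγ receptors promote lysosomal breakdown. Complexes that fail to engage them still get inside and can pile up to around twice control. Flagging increases could select your worst clearers.

1. Preincubate tau with each antibody at 0.01–10 µg/ml for 30–45 minutes at 37°C. Put isotype, tau-only and untreated wells on every plate.
2. Keep your four-hour endpoint, and stain with a rabbit antibody that binds far from the candidates' sites. Stopping earlier would not necessarily isolate uptake.
3. Export above-background spot area per viable cell as S. Compute 1 − S(candidate)/S(isotype) within each culture, and favour consistently high scores across doses and cultures.
4. Retest hits with anti-CD16/CD32, started 1.5 hours ahead and titrated up to about 3 µg/ml. Tau should climb back. If it stays low, suspect blocked entry or masking.

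These expected sizes rest on little evidence, so let step 4 confirm the interpretation in your hands.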